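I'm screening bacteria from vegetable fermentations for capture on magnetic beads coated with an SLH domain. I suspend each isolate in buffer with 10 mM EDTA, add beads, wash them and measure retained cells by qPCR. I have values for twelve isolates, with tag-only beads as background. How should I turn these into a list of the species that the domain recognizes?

First repeat the capture with each culture divided between EDTA-free buffer and your current buffer. Include all twelve, even Gram-negatives you expect to fail. EDTA dislodges lipopolysaccharide and disrupts S-layers, so it may remove exactly what the beads would grip, and no cutoff can recover that signal.

List an isolate as recognized when untreated cells are captured above their tag-only background, even if EDTA abolishes capture. Until then, your negatives are unresolved. Evidence on how commonly this happens is thin, but the paired values will answer that for your strains.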